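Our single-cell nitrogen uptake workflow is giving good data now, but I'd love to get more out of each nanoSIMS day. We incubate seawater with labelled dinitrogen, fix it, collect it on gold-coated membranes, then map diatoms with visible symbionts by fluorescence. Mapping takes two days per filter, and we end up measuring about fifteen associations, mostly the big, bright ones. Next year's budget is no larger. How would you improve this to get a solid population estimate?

The biggest gain will come from changing how you choose cells. Big, bright associations may fix nitrogen at atypical rates, and measuring more of them won't remove that bias.

1. Select hosts regardless of visible symbionts. Dim Richelia are easily missed, and in North Pacific Hemiaulus hauckii blooms they can fluoresce only red and be invisible on membranes. If that host is common and looks empty, gently crush live cells from a parallel sample on glass and score trichomes with terminal heterocysts, whatever their colour. On the membranes, classify hosts by species, size and symbiont fluorescence (bright, dim or none visible), then draw randomly within a few such groups.
2. Map only what you need. Add asymmetric reference marks, take an automated tile scan at 100 to 200×, and image only the selected cells in detail. Without a motorised stage, use random fields and stop at about twice your target number. Either should take hours.
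3. Cut the time between targets. Gently concentrate cells on a 5 to 10 µm membrane, keeping them separate, and load several pieces per holder. Agree on coordinate transfer with the operator beforehand.
4. Shorten each measurement. Try 128 or 256 pixel rasters and stop at about 2 to 3% counting precision on the isotope ratio, since cells usually differ far more than that. Reprocess existing data to see how few planes suffice, but keep enough presputtering to reach the symbiont beneath the frustule.
5. Spread effort across bottles. Aim for 40 to 60 associations from at least three replicate incubations, with one cell per chain. With a 60% coefficient of variation, 40 independent cells give roughly ±20% at 95% confidence, before bottle differences.
6. Weight by abundance. Multiply each group's mean uptake per association by its cells per litre, then sum, keeping inactive cells in the means. Include host and symbiont nitrogen, measure dissolved ¹⁵N₂ enrichment, and run unlabelled controls.

Check the total against bulk isotope measurements on the same size fraction, remembering that other diazotrophs contribute and fixation can dilute the label. If throughput stays near fifteen, cover fewer stations properly and let the cheaper bulk measurements carry the spatial survey. I'd devote the first session to comparing bright, dim and apparently empty hosts, which will show how biased your existing data are.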